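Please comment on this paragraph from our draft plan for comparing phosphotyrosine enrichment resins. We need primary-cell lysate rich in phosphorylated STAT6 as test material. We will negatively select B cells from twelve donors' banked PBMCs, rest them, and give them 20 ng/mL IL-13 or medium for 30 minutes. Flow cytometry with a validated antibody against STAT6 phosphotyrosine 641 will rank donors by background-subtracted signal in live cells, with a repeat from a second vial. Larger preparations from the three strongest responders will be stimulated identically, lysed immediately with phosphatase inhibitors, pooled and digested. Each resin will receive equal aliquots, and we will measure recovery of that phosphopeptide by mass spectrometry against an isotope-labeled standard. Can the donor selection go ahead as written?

The donor screen only has to deliver lysate with plenty of phosphorylated STAT6, so I should ask what could stop it from doing that.

My first doubt is the cytokine. IL-13 needs IL-13 receptor alpha 1 alongside IL-4 receptor alpha, and many lymphocytes respond poorly to it, including resting T cells and mouse B cells. But these are human blood B cells, which I know from their biology generally carry that receptor and phosphorylate STAT6 in response. Thirty minutes at 20 ng/mL is a reasonable stimulus. IL-4 might give more signal, but I have no reason to think it is needed.

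Could the ranking reward the wrong thing? A donor might score highly through having more naive B cells or more total STAT6 per cell. That would matter for a claim about signaling sensitivity, but here either explanation means more of the desired phosphopeptide. Subtracting background could penalize someone with high basal phosphorylation, although that should be low after resting, and overlooking one usable donor costs little. A poor thaw could also scramble the order, which the live-cell gate and second vial already address.

Next I wonder whether the flow signal will carry over to the digest. The antibody is validated for the same site that the mass spectrometer will measure, the larger preparations are stimulated identically, and immediate lysis with inhibitors protects the phosphate. B cells are small and a minority of PBMCs, so protein yield will be modest. That affects the size of the later preparations, though, and targeted detection against a labeled standard suits modest inputs.

Finally, could picking the strongest responders bias the comparison? Their responses may be a little lower next time, as selected extremes often are, but nobody is estimating a population average. Every resin receives an equal aliquot of one pooled digest, so any donor peculiarity is shared by all of them.

None of these doubts holds up against the design, and I am confident in it. Donor selection can go ahead as written.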